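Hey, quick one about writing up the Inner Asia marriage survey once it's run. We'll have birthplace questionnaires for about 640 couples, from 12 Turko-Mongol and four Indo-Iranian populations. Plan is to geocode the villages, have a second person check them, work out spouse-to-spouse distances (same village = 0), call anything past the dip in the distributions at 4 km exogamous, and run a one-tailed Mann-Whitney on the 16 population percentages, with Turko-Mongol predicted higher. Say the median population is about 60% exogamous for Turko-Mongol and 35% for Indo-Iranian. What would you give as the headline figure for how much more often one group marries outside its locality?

I'll trace what each step does to a couple's answers before they become a percentage. The questionnaire turns birthplaces into village names, and geocoding turns those into points. A confused name could make a local marriage look distant, but the second check should catch most of those. With roughly 40 couples per population, the gap amounts to about ten couples in each, so errors would need to be both common and concentrated in one group. That seems unlikely.

Setting the same village to zero discards distances within a settlement. That would matter for an average distance, but here those couples belong in the local category anyway.

Then there is the 4 km label, and I wonder whether the choice of line could create the difference. For that to happen, something like a quarter of Turko-Mongol couples would have to sit just beyond it, or a similar share of Indo-Iranian couples just inside it. But the line lies in the dip of the distributions, where couples are scarce, and same-village couples stay at zero wherever it goes. Moving it a kilometre or two should reclassify very few. A cut-off of 50 km might give a different result, but it would be measuring long-distance marriage. A sentence giving the figures at, say, 2 and 10 km would be enough to show readers this.

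Finally, the Mann-Whitney test treats each population as one observation, which matches a headline based on population medians, so I'd keep that wording.

My headline would be 25 percentage points, or about 1.7 times as often: "In the median Turko-Mongol population, 60% of couples were born more than 4 km apart, compared with 35% in the median Indo-Iranian population." I'd put the ranges for the 12 and four populations and the one-tailed p-value beside it.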